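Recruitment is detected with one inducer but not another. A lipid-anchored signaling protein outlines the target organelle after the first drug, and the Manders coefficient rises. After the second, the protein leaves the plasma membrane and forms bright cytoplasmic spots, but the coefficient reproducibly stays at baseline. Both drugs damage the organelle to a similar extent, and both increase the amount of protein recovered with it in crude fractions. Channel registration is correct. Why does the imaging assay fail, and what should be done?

Most likely, the second drug puts the protein on vesicles that dock against the organelle, whereas the first delivers it to the organelle's own membrane. Manders counts only signal inside the marker mask, so adjacent spots score poorly even though they cofractionate. Alternatively, the spots may be unrelated endosomes or aggregates that pellet in the crude fraction, or they may sit on damaged fragments that have lost the marker.

Reanalyze the existing images first. Segment the spots, preferably in 3D, and measure their distances to the nearest organelle edge. Compare the fraction within about 300 nm with that for spots randomized within the same cell's cytoplasm. As a quick check, dilate the mask stepwise: docked spots give an early rise above the randomized control. Apply the same analysis to vehicle and both drugs.

If proximity exceeds chance, confirm sustained movement together by live imaging, and costain for endosomes with Rab5 and Rab7. Super-resolution or correlative electron microscopy can then distinguish docked vesicles from patches on the organelle itself.

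If it doesn't, try a second, damage-resistant membrane marker, and repeat the fractionation by density gradient or detergent-free immunoisolation, blotting for contaminating compartments. Should the enrichment disappear, the imaging was right and the second drug does not cause recruitment.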